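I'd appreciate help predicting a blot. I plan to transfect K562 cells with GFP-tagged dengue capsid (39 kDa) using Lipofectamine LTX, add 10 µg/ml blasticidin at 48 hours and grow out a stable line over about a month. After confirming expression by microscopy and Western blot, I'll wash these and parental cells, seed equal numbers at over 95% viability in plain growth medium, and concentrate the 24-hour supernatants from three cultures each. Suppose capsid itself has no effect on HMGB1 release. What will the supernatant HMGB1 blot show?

Your two lines differ in their handling as well as in capsid, so I would first consider whether that history releases HMGB1. Lipofectamine and plasmid DNA can stress cells, and blasticidin kills the untransfected ones, which spill HMGB1. However, those events are weeks old by collection. A month of medium changes and the final wash remove that material, the survivors are resistant, and the collection medium contains no drug. GFP itself is unlikely to cause appreciable release in an established, healthy line.

Ongoing cell death matters because a few percent of lysed cells can give a visible band after concentration. To create a convincing difference, though, one line would need to die noticeably more during those 24 hours. With both washed and seeded at over 95% viability, there is little reason to expect that, and viability or LDH at harvest would confirm it.

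If your growth medium contains serum, it can contribute bovine HMGB1, which most antibodies recognise, and concentrated albumin can distort the lanes. Both effects apply equally to the two lines, so they raise the background without creating a difference. A lane of identically concentrated medium will show their contribution.

You should see similar, probably faint, HMGB1 bands at about 25 to 30 kDa in the parental and GFP-capsid supernatants, with no consistent increase across the three capsid cultures. Depending on antibody sensitivity, both may be near the detection limit, so include a little cell lysate as a positive control.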